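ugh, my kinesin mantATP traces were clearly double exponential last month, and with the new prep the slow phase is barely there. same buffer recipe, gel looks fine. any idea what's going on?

My first guess is that the preps differ in how much ADP they retain. Kinesin usually purifies with ADP bound, so empty heads bind mantATP quickly while occupied ones wait for ADP release. More empty heads would shrink the slow phase.

Compare absolute amplitudes first. A larger fast phase with the same total suggests less ADP, whereas a smaller total suggests inactive protein. Then I'd check these in order.

1. Preincubate the new prep with equimolar ADP for about 15 minutes and repeat. If the slow phase returns at its old rate, you have your likely answer. Longer dialysis, EDTA or less ATP during purification could all be responsible.
2. Compare microtubule-stimulated ATPase activity between preps. Empty kinesin loses activity readily, which a gel won't show. If it is low, gel filter to remove aggregates or purify again with MgATP present throughout.
3. Remake the buffer with fresh magnesium stock. Low free magnesium accelerates ADP release and can merge the phases.
4. If the mantATP stock changed, try the old one, since contaminating mantADP can alter the traces.

If you have any old protein, run it alongside with identical solutions, which quickly separates a prep difference from a reagent problem. For future preps, standardize the final nucleotide and buffer exchange steps so that you always start from the same state.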